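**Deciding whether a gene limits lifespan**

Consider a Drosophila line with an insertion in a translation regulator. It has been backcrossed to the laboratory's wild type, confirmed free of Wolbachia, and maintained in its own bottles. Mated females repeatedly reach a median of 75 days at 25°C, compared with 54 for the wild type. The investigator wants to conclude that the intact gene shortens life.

When a mutant merely attains the 70–90 days possible for healthy flies, suspect the comparison stock. Control medians of 45–60 days may be familiar, but they are compatible with chronic infection. Many outwardly normal stocks harbor Nora virus, which can make an uninfected, isogenic partner appear to live 30–60% longer. Replication simply reproduces the error. Because the cost varies and the evidence is thin, measure it in your own lines by cleaning them.

Start with RT-qPCR on every stock, sampling adults at least three weeks old and running a known positive and a host reference gene. If virus turns up, immerse embryos from all lines in 3% bleach for three minutes, then wash twice for one minute in distilled water. Supply fresh food or cultured gut bacteria. Never standardize the microbiota with untested feces, which can infect every line at once.

Cleanliness does not last by itself. Allow at least two generations, confirm that descendants are negative, keep them apart, and recheck old flies in each experiment.

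Finally, compare medians from three or more independent cohorts by ANOVA with corrected comparisons. A control that catches up undermines the genetic claim, whereas a lasting difference justifies testing a second allele.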